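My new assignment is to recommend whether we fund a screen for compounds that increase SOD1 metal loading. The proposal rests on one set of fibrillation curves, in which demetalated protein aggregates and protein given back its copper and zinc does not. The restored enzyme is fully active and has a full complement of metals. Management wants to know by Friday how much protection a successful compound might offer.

I cannot promise complete protection from these curves. Adding copper can permanently oxidize free cysteines, unnoticed by metal or activity assays, and may itself block fibrillation, though causation is unproven. I will request maleimide-PEG gels of the restored, demetalated and untreated proteins, where fewer upward shifts mean fewer reactive thiols. I also need the restored enzyme tested, before and after stripping again, in conditions where untreated, cell-metalated SOD1 aggregates. Unless thiols are retained and inhibition reverses, my recommendation will rest on untreated versus demetalated protein, with their measured metal contents.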